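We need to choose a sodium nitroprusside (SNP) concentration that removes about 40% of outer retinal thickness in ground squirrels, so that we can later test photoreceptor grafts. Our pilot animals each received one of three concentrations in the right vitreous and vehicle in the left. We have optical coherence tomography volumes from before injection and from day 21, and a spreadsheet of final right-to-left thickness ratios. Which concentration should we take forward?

The choice depends on the true loss at each concentration, so start with what produces those ratios.

1. Let both retinas begin at thickness B. If the SNP eye loses a fraction t, it ends at B(1 − t).

2. Damaging doses of SNP can also injure the opposite, vehicle-injected eye. If that eye loses a fraction c, it ends at B(1 − c).

3. The thinning inferred from the spreadsheet is therefore A = 1 − (1 − t)/(1 − c), which simplifies to (t − c)/(1 − c).

4. The shortfall is t − A = c(1 − t)/(1 − c). Suppose a concentration gives exactly the desired 40% loss while the left eye loses 25%. You would read 20%, raise the dose, and risk destroying retina that the grafts need.

5. One ratio cannot determine two unknowns, so return to the preinjection scans. For each eye separately, calculate L = 1 − day 21 thickness/baseline thickness. Use several registered locations because lesions are patchy.

6. L still includes any effects of injection and time. Subtracting the left eye's loss would remove real drug damage too, so estimate those effects in separate squirrels given vehicle in both eyes. If the pilot had none, randomize some in a confirmation run, balancing age and season.

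7. Average the two eyes of each control so that every animal counts once. At each concentration, the drug effect is mean L in SNP eyes minus mean L in controls.

8. Repeat that subtraction for the left eyes of dosed animals. Have a masked grader record outer band integrity and lesion extent, and count affected eyes on each side.

Choose the concentration whose effect in step 7 is nearest 40%, allowing for animals that do not respond. Step 8 tells you whether the other retina was spared. Evidence for this injury is limited and its average size is unknown, so no fixed factor can repair the original ratios.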